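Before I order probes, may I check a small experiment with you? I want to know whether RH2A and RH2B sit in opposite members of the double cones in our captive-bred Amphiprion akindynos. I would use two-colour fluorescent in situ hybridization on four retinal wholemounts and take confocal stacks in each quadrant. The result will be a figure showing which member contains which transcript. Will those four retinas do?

Yes, that design suits the question. Extra, unhybridized retinas become necessary when you want cones per unit area, because hybridized wholemounts of this species commonly give lower densities than morphological counts. Your figure concerns where transcripts lie within a double cone, and assigning opsins to cells is just what the hybridization is good for.

Choose well-separated fluorophores and acquire the channels sequentially. Use spare pieces of tissue for single-probe controls to check bleed-through, and for a no-probe control to judge autofluorescence. In each quadrant, find clearly labelled fields with an intact mosaic and use a transmitted-light image to establish which two members belong together. Follow each pair through the stack so that a neighbour's signal isn't assigned to it, then record whether each member contains RH2A, RH2B or both.

You should expect one opsin in each member in nearly all pairs. Order the probes and run the four wholemounts as you intended.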